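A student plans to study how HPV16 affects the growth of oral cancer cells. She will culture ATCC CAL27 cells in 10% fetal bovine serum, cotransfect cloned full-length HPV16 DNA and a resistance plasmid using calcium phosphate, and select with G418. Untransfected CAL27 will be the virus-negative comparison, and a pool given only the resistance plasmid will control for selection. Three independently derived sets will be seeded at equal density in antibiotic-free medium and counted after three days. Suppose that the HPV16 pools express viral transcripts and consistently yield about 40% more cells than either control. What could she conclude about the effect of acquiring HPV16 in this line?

Calcium phosphate delivers DNA as a precipitate, so cells that take up the resistance plasmid usually take up the accompanying HPV16 DNA too. G418 then enriches for stable transfectants. Pooling the survivors averages over many integration sites, and the resistance-only pool experiences the same transfection and selection without viral genes. Counting in antibiotic-free medium removes any ongoing drug effect from the comparison.

This design tests acquisition of HPV16 only if the starting cells lack it, which is worth a moment's thought because some head and neck cancer lines carry the virus. CAL27, however, is a well-characterised HPV-negative tongue carcinoma line with mutant TP53, and her stock comes from ATCC. It would have to have been misidentified or contaminated for the baseline to be virus-positive, and nothing here suggests that. Both controls are therefore suitable virus-negative comparisons.

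She could conclude that acquiring and expressing HPV16 increases the net growth of CAL27 cells under these culture conditions. Agreement between the two controls shows that transfection and selection do not account for the increase, and consistency across three independently derived sets makes a chance integration event or an unusually fast-growing clone an unlikely explanation. A 40% higher yield corresponds to roughly half an extra population doubling over the three days. She should report the ratio and its confidence interval using the three sets as biological replicates.

Because a cell count reflects both division and survival, the result is best described as increased cell accumulation. The viral E6 and E7 proteins are plausible drivers, and DNA synthesis and cell death measurements would be the natural way to explore the mechanism. The finding itself stands: HPV16 gives this already malignant line a reproducible growth advantage of about 40% in three-day yield.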